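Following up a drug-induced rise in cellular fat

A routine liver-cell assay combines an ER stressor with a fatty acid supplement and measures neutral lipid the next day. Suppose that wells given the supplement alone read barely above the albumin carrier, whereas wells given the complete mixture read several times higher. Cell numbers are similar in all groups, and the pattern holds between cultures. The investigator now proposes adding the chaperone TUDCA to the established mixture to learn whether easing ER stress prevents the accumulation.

Before adding an inhibitor, consider where the signal comes from. In mixtures rich enough in palmitate to cause marked steatosis unaided, a chaperone may show no benefit, and lighter loads must be tested. Here the supplement alone barely moves the reading. Almost the whole rise requires the stressor, so the established mixture is suitable and a direct rescue experiment can proceed.

First, assign replicate wells to the supplement alone and to the complete mixture, each with and without TUDCA. Retain the carrier control, and equalize albumin and solvent across the plate.

Second, apply TUDCA before the mixture. A concentration of 500 µM is a reasonable starting point, although its effectiveness must be verified in the cells being used.

Third, make that verification by measuring CHOP and spliced XBP1 in companion wells roughly 4 hours into treatment. Sampling only on the following day can miss these transient responses.

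Fourth, stain at the usual endpoint and divide the lipid signal by the nuclear count. Inspect the counts themselves, since cell loss can distort the comparison.

Fifth, calculate the proportion of induced lipid prevented, (S − R)/(S − F), where S is the complete mixture, R is the mixture with TUDCA, and F is the supplement alone. The wide separation between S and F makes this ratio stable. A value near one indicates almost complete prevention, and a value near zero indicates none. Examine the supplement-plus-TUDCA wells for any effect that does not involve the stressor.

Finally, repeat the experiment in independent cultures and report the estimate with its uncertainty. A fall in both transcripts and lipid is evidence that ER stress contributes, though it is not proof, because TUDCA is not wholly specific. When neither falls, the treatment has failed to relieve the stress and the question remains open.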